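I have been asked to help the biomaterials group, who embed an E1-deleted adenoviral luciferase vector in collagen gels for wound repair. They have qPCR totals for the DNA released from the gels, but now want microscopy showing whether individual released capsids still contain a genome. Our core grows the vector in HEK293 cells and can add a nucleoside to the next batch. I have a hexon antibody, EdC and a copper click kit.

The label goes in while the vector replicates, so the producer cells decide my chemistry. That rules out my kit. EdC works in A549 cells, but it does not usefully label adenoviral DNA in HEK293, even though the vector grows. I would expect full capsids to look empty, and neither fresh copper nor heating would help.

I need 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine (AO-6MT). I cannot substitute an ordinary tetrazine dye, because the reaction relies on intercalation to make it fast enough.

First comes a coverslip pilot in the core's own cells. I will titrate VdU up to 50 µM, pulsing from 16 to 20 hours after infection. I will fix for 15 minutes in 3% paraformaldehyde, quench for 10 minutes in 25 mM ammonium chloride, and permeabilize for 5 minutes in 0.5% Triton X-100. Then I will immunostain viral DNA-binding protein (DBP) in far red and apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C. Signal should match DBP and exceed that in infected, probed cells without VdU. Dark compartments alongside a working positive control would suggest failed incorporation.

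For the batch, VdU goes in at 4 hours and stays until harvest, since late-made DNA is preferentially packaged. I will compare infectious yield with an unlabeled culture. Purified particles get bound to polylysine coverslips, fixed, quenched, stained for hexon in far red, and probed as above. They need no heat opening.

The labeled fraction is the number of probe-positive hexon spots divided by all hexon spots, with the threshold set on identically stained unlabeled particles. I must measure it before embedding, or I will mistake genomes that were never labeled for genomes lost in the gel.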